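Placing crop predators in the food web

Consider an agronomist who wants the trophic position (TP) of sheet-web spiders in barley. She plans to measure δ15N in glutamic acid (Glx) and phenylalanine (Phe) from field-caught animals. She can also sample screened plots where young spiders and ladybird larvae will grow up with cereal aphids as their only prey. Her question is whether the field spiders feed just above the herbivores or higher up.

The conventional equation, TP = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64, assumes equal enrichment at every step. For a chain based on C3 plants such as barley, β is −8.4‰. Streamside wolf spiders and long-jawed orb weavers, however, appear to add only around 2‰, so this equation probably sets them about three quarters of a level too low. Their step is counted separately, at a working value of 1.89‰:

TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64

This form assumes one spider step in the chain. Low enrichment is not established for sheet-web spiders in crops, so the agronomist should measure it in her screened plots. Using several replicates, she subtracts the aphids' Glx−Phe difference from the spiders', and does the same for the ladybirds to see what another predator adds on that diet.

If the spider gap is unclear or close to 7.6‰, she should report both equations, because hidden trophic steps can widen it. If it is close to 2‰, she should use the separate spider term for her field samples.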